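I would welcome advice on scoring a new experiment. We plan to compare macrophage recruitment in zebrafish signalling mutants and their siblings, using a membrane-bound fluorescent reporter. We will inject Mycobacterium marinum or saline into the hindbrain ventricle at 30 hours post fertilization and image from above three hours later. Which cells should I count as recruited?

With any injected cavity, I first ask whether the responding cells actually get into it. If they pile up along the outside, counting the contents leaves out much of the response. The zebrafish ear has this problem at 4 days, though interior counts work there at 3 days, and the older larvae need the surrounding tissue included.

That error requires poor entry, which is absent from your preparation. At about 30 hours, macrophages move into the infected hindbrain ventricle within your three-hour window.

Simply count the labelled macrophages inside the ventricle, through its full depth. Take the infected mean minus the saline mean for each genotype, and compare those differences.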